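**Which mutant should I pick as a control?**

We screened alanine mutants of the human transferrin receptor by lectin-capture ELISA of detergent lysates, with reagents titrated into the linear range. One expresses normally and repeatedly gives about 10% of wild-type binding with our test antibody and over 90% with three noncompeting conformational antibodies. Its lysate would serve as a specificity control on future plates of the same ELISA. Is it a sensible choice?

**Best answer:** Antibody binding describes a protein in the form in which it was presented. That becomes a problem when someone uses a lysate ELISA to claim that a fold tolerates substitution in the membrane, because mutants that pass after extraction can fail on cells.

Your control will be used as lysate in the very assay you screened it with, so you have already measured the property you need. It is below 25% for the test antibody and above 75% for the others. Go ahead and use it. There is no need to add cell staining.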